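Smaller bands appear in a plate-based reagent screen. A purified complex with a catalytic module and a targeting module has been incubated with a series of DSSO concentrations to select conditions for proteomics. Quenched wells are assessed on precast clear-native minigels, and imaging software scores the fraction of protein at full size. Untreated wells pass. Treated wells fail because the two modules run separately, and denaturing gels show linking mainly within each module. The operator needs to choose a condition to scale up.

Possible cause: The score counts complexes that survive electrophoresis. DSSO can leave weakly associated modules together in solution but liable to separate in a gel, so usable wells may fail. The frequency of this effect is not established, and true dissociation remains possible.

Action: Hold the rejected wells and assess candidate conditions by analytical size-exclusion chromatography. Select a column that resolves the assembly from its modules and from species twice its mass. Run treated and untreated samples at comparable concentrations in physiological buffer.

Pass any condition that elutes like the untreated reference, and collect that peak for digestion regardless of its gel score. For mixed profiles, retain only well-resolved intact fractions. Reject a condition only when recovery is inadequate. If the reference itself dissociates on the column, substitute another solution measurement at the working concentration.

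Caution: Do not raise the dose merely to force a fully linked band. Linking within modules shows that the reagent worked, and the contact between them may be too small or too poor in lysines to bridge.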